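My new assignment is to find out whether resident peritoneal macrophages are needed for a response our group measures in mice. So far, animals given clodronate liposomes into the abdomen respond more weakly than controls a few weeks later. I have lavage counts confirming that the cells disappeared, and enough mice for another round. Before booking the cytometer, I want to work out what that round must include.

The usual move would be to cut the dose and show normal liver counts at the end, but neither establishes that only the cavity was hit. Liposomes drain into blood, and even 0.0625 mg takes out most Kupffer cells within a day. By my endpoint, monocyte-derived cells bearing F4/80 and CLEC4F could have filled the gap.

I'll still use that dose, since it clears the cavity residents with little inflammation. What matters is collecting liver, omentum and lavage from both groups at 24 hours, before refilling hides anything, and again at the start and finish of the assay.

I'll leave TIM4 out of my F4/80-high, CD11b-intermediate liver gate and read it afterwards, because fresh replacements lack it. They can gain it eventually, so a long run needs fate mapping. The evidence for omental loss is indirect, so I'll check it myself within each CD102 subset.

To pin the response on cavity cells, I'll return 100,000–200,000 purified congenic ones on day eight, look for rescue and see where they settle. Otherwise, I can only claim an effect of losing macrophages in several places.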